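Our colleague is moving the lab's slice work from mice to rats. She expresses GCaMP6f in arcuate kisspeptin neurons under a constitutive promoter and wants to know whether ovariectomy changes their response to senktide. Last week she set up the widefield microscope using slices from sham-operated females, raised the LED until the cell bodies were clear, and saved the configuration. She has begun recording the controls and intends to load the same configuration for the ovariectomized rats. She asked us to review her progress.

The weak point is that the configuration has been tried in only one hormonal state. In mouse slices, these neurons can be several times brighter at rest after gonadectomy, despite a constitutive promoter, apparently similar indicator protein and no rise in spontaneous event frequency. They also respond more strongly to senktide. If rats behave similarly, her camera could clip the ovariectomized peaks and conceal the effect she is seeking.

The mouse evidence is narrow and may not carry over, so she should test this before collecting more controls. She should apply her highest senktide concentration to pilot slices from both groups and inspect the raw peak pixel values.

If one configuration keeps both groups above the noise and below saturation, she can use it throughout. Otherwise, she should fix exposure and gain and adjust the LED to match resting histograms, starting with the 90th percentile below about 30% of camera range. She should log the measured power, since matching hides any brightness difference, and interpret ΔF/F0 cautiously, since a higher baseline shrinks the same absolute rise.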